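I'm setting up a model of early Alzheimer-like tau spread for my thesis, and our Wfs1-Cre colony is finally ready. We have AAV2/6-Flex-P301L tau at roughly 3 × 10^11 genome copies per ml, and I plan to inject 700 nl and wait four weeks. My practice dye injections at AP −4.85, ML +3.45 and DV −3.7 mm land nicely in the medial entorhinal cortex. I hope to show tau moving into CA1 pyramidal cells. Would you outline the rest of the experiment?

Change your depth to DV −3.3 mm, keeping AP and ML as they are. That should put tau in CA1 stratum lacunosum, the pyramidal cells and the subiculum while mostly sparing the dentate gyrus. At −3.7, expect dentate spread and weaker CA1 labeling. It is tempting to trust any entorhinal hit because Wfs1 layer II neurons project to CA1, but this line is CA1-selective only at the dorsal site.

Begin with a pilot, since dye cannot show where the targeted neurons project. Deliver a Cre-dependent reporter at −3.3 in some mice and −3.7 in others, stain for Wfs1 and reelin, and compare axon endings in CA1 stratum lacunosum and the dentate molecular layer. The depth effect has not been widely tested, so don't assume a clean cutoff between the sites. Recalibrate if you alter age, volume or serotype. A pan-neuronal promoter would label both pathways even dorsally.

In the main cohort, trace where each injection is centered and how far ventrally it extends. Make the dorsal or ventral call before anyone sees hippocampal results, and report any ventral animals separately. Dentate tau in those mice would not mean that your Cre line has failed.

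At four weeks, take a sagittal series covering about 0.9 to 3.2 mm lateral. Score both CA1 and the dentate, accepting somata with at least twice the human tau signal of negative neurons in that image. Convert counts to cells per unit subfield area, then subtract the dentate value from the CA1 value for each animal. Dorsal hits should come out positive, while ventral ones may come out negative.

To support transfer, collect a few mice at one week and confirm that tau remains mostly entorhinal. Also probe for transgene RNA by in situ hybridization, because CA1's own Wfs1 expression permits direct viral expression there. With dorsal placement, expect RNA in only roughly one in twenty tau-positive CA1 cells.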